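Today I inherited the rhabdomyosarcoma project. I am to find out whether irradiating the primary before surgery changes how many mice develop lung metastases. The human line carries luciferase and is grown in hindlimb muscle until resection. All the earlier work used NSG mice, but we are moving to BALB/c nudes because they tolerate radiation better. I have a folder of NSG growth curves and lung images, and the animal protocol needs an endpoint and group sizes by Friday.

Ordinarily I would take the share of glowing NSG lungs, trim it a little, and calculate numbers, but that assumes the camera will see metastases about as well in the new host. The share that glows is true incidence times sensitivity. If deposits stay smaller in nudes, just as many mice could have them while I detect none, and no group size would fix that.

So I will write histology into the protocol as the main outcome. The grounds for concern come from Ewing sarcoma, and even there labs do not all agree. I cannot borrow percentages for my line, and I need to test it myself.

First, I will request about ten untreated nudes, plus an NSG group for reference. I will operate at 0.8–1 cm³ in both and log the days to surgery. If the nudes lag, I should suspect smaller lung lesions, without assuming that a later harvest would compensate.

Next, each lung gets imaged and then fixed, however clean it looks. I want H&E levels spaced evenly through the block, with separate columns for tumor presence, number of foci and their size. Anything equivocal gets a human tumor marker.

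Then I will test both readouts. Dividing the lungs positive by both methods by all those positive on sections gives me imaging sensitivity. Recutting the negative blocks tells me whether I sampled enough, and new foci would mean tightening the spacing.

Finally, I will set a to the pilot's histological incidence, b to the irradiated incidence worth detecting, and m to their average. For 80% power at two-sided 5% significance, each arm needs:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Placeholders of 0.50 and 0.25 give 58 evaluable mice per arm, which I will mark as provisional. If the team insists on imaging, we must use a host where it has been checked against sections.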